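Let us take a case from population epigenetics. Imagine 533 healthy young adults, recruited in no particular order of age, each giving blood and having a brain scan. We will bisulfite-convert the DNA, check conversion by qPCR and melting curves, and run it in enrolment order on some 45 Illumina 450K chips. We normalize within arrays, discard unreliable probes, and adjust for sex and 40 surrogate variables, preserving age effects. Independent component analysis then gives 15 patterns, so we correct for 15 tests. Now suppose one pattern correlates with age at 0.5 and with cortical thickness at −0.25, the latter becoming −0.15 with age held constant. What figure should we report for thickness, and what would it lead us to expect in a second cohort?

The obvious figure is −0.15, since the raw −0.25 includes the ageing that methylation and thickness share. With 533 people, this gives a p value of roughly 0.0005, or 0.008 after correction for 15 tests, and a 95% interval of about −0.23 to −0.07.

Could differences among our 45 chips have created it? To do so, chip or position would have to line up with participants' age or thickness. We ran samples in enrolment order, but that order is unrelated to age, and we have no reason to think it tracks thickness. Broad batch effects are also just what the surrogate variables absorb. Whatever remains should mainly add noise, slightly weakening the correlation.

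So we report an age-adjusted correlation of −0.15, accounting for about 2% of the variance in thickness that age leaves unexplained. In a comparable second cohort we would expect a weak negative association again, perhaps a little smaller because we selected the best of 15 patterns. The straightforward reading holds.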